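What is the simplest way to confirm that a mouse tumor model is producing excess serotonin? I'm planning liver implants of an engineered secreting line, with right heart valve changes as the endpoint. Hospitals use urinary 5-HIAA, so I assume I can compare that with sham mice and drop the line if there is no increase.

You could end up labeling a working line a failure. In male C57BL/6 mice five weeks after B16F0-Tph1 liver implantation, 5-HIAA can stay near control levels despite higher urinary serotonin and enlarged right heart valves. Why is unresolved. For a line with different serotonin output or metabolism, this is only a risk, and results also differ from lab to lab, so run your own check.

Take 24-hour urine from about seven implanted mice and seven concurrent shams. Measure serotonin together with 5-HIAA and creatinine, then compare log(serotonin/creatinine) across the groups, doing likewise for 5-HIAA. Include spiked samples, because urinary serotonin can be close to the detection limit.

Ideally, add mice with equally large unmodified tumors. If their serotonin also climbs, treat the signal as nonspecific and confirm the peak by LC-MS/MS.

Stay with 5-HIAA if it rises clearly and reproducibly. Lead with serotonin, reporting both, if only serotonin rises. When neither does, hold on to the line until you have measured serotonin in its culture supernatant and in right ventricular blood.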